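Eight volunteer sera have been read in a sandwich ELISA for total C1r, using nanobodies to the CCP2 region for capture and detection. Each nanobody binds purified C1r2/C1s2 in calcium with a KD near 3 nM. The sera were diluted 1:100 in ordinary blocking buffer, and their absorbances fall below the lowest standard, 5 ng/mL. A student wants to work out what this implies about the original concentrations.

Reporting less than 0.5 µg/mL would confuse accessible C1r with total C1r, and could be about a hundredfold too low. A molecule produces color only when both nanobodies reach it. For total concentration T, dilution factor D and accessible fraction p, the well therefore reads

c = pT/D.

With T around 50 µg/mL and D = 100, a reading below 5 ng/mL implies p below 0.01. The probable cause is enclosure within calcium-dependent C1. The quoted KD cannot supply p, because it describes one binder without C1q. Nor can a calculated dissociation on dilution be trusted to make p equal one.

Raise p chemically instead. Dilute fresh aliquots 1:100, then serially, in PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, and put the standards in the same mixture. Capture at 37 °C for two hours, wash and detect.

Now T = Dc, provided release is complete, which remains unproven. Test whether EDTA boosts serum but not purified C1r, whether more EDTA changes nothing, and whether Dc stays constant across dilutions.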